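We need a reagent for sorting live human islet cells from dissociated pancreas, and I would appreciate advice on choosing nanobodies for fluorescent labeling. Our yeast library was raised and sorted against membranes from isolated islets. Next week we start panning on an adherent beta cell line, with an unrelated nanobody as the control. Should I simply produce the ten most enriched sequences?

Your top ten might recognize extracellular matrix, making them poor reagents for dissociated cells. Islet membranes can carry matrix, monolayers deposit it, and your control cannot flag its binders. First prepare decellularized matrix from the beta cell line itself, since collagen alone is too incomplete. Absorb the yeast on it before the first and every later round, passing unbound yeast to live cells. Rank sequences only when the proportion recovered on cells greatly exceeds that on matrix. Experience with this approach is narrow, so confirm binding to dissociated islet cells before labeling.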